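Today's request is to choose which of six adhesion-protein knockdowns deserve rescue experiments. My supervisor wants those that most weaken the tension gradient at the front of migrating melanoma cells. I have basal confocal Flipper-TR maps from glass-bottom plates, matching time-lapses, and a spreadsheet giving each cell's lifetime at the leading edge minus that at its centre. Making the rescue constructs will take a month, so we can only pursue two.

Sorting that spreadsheet could send us after the wrong genes. Its edge values include the outer 1–2 µm, which reads high on glass even when nothing protrudes. The probable source is unadhered membrane, about 0.25 ns above adhered membrane, while the whole gradient is only around 0.2 ns. A knockdown could abolish the gradient and still keep a respectable score from that rim alone.

I'll rebuild the ranking from the maps. After assigning fronts and rears from the time-lapses, I'll bin lifetime at 0.5 µm intervals of distance d from the nearest edge. Wherever the pooled rear curve goes flat, probably at 2–3 µm, becomes my starting point. From there to 10 µm, or an earlier plateau, I'll fit each front with τ(d) = a − G·d, using one window for all wells. The two knockdowns that lower G most against the control become our candidates.

That window is a judgement call. Before ordering anything, I want flat rear slopes and the same two candidates when I start 1 µm deeper.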